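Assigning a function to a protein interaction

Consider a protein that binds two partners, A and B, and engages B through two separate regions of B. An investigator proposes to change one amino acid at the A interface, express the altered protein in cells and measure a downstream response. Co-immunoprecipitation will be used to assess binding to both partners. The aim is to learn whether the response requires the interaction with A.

The customary control is to show that the mutant still precipitates full-length B, but this can succeed after one of the two contacts has gone. The remaining contact may hold the complex together.

Alix illustrates the risk. When overexpressed in 293T cells, its Bro1-V fragment with the CHMP4-site change I212D loses binding to Gag lacking p6, a visual finding without measurements behind it. Its retention of complete Gag is anecdotal. How far this extends to other proteins remains open, so each pair needs its own test.

Use the construct from the functional assay, since a smaller fragment can respond differently to the same mutation. Compare similarly expressed wild type and mutant against whole B and against B missing each region in turn, with equal inputs. Wild type must recover every version. If the mutant does not, disable each contact in a matched background, beside a working control, to find which the response requires.

When binding is preserved throughout, prefer A as the explanation. When a contact is lost, do not attribute the phenotype to A alone.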